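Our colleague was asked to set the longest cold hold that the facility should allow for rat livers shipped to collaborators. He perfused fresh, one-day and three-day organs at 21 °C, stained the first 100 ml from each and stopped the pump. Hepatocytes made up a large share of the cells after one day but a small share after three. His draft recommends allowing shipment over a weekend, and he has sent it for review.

The shipping recommendation should wait, because this sample cannot distinguish a well-preserved liver from a badly damaged one. Both can put few intact hepatocytes into the first effluent. Severely injured livers yield theirs later in perfusion, and the pump was stopped before that could happen. Whether the early shortage reflects lysis or slow detachment is unsettled, but it gives no grounds for believing that the third day is harmless.

Any saved effluent should be tested for aspartate aminotransferase (AST) and potassium. High values alongside few hepatocytes would suggest severe injury. Regating cannot recover cells that were never collected, so the storage series needs repeating as follows.

1. Set aside the first 100 ml and recirculate about 400 ml for three hours, holding temperature, duration and pressure limits constant.
2. At the end, collect the mixed reservoir before introducing fresh fluid. Base the comparison on this sample, which covers the whole recirculation. A final flush generally gives weaker separation.
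3. Concentrate the cells at 200 g and stain within an hour. Gate whole nucleated cells, and treat ASGR1-positive cells lacking CD45 and SE1 as presumed hepatocytes.
4. Compute 100 × hepatocytes / all nucleated cells. List absolute counts beside it, since total release can roughly halve after long storage.
5. Confirm that higher shares go with higher AST, less bile and lower oxygen uptake.

If the three-day group now ranks worst and the functional measures agree, the argument for weekend shipping disappears. Show the individual values, because livers stored for the same time can vary considerably.

Even the corrected ranking will not supply a shipping limit by itself. The evidence behind the assay is slim, and no percentage is known to mark a usable organ. The limit should also rest on whether livers held that long still perform the functions the collaborators need.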